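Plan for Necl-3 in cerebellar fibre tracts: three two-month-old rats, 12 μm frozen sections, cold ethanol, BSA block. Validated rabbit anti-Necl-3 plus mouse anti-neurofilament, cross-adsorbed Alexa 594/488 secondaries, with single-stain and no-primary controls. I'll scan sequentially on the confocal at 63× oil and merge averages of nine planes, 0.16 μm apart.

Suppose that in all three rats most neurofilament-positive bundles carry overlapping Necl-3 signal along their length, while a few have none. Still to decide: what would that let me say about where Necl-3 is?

Your comparison is between two channels, so I'd first ask what could make them agree other than shared location. Sequential scanning, cross-adsorbed secondaries and your controls cover bleed-through, cross-reaction and autofluorescence. The bundles with neurofilament but no Necl-3 also help, since they have had the same processing and show that a fibre bundle doesn't automatically light up red.

Averaging could superimpose structures at different depths, and treating both channels identically doesn't cancel that. But nine planes at 0.16 μm span only 1.28 μm, against an axial resolution of roughly 0.6–0.8 μm. You are making a slab about two to three optical sections thick, rather than collapsing the whole 12 μm. That might create an occasional overlap where fibres cross, but unrelated structures would have to follow most bundles along their length in all three rats to explain your pattern. That is unlikely, and you can check it in the individual planes you already have.

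The two labels also report different compartments. Neurofilament is inside the axon, whereas Necl-3 is a membrane protein. The axolemma and innermost myelin membrane are only tens of nanometres apart, well below your lateral resolution of roughly 0.2–0.25 μm, and any small chromatic offset adds to that uncertainty. This is too small to affect assignment to a bundle, but it does prevent assignment to one side of the axon–glia contact.

You could therefore say that Necl-3 is localised along most, but not all, neurofilament-positive axon bundles in the cerebellar tracts examined, with the remainder having no detectable signal. I'd go ahead as planned. Leave open whether it sits on the axons, their ensheathing glia or both. A myelin basic protein co-stain would show whether the positive bundles are the myelinated ones, and immunoelectron microscopy would address which membrane carries it.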